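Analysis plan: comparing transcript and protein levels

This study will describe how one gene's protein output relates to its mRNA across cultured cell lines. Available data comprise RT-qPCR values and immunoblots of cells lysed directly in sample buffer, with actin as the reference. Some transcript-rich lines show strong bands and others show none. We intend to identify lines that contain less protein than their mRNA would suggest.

Classification will follow an extraction check. Incomplete recovery, which is possible even in 4% SDS, could make a difference between low and high expression look like one between absence and presence. Normalizing to actin cannot correct a loss specific to the target.

Every line, including an established expresser, will supply duplicate washed pellets. One will receive standard 4% SDS sample buffer, and the other will receive that buffer supplemented to 300 mM NaCl. Volumes will be about 50 µL per million cells, with sonication and heating held constant. Pairs will share a membrane at equal cell equivalents. The readout will be total unsaturated band intensity divided by actin intensity.

Should salt reproducibly expose or intensify a band, we will verify it by knockdown and base all protein-to-mRNA comparisons on salt-containing lysates. Salt titration and re-extraction of insoluble material will assess residual losses. Otherwise, the standard buffer will stand. No correction factor will be assumed, as existing support is qualitative and confined to one target.

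Persistently blank lines will be listed as undetectable under the tested conditions. Only mismatches that survive this check will proceed to synthesis or degradation assays.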